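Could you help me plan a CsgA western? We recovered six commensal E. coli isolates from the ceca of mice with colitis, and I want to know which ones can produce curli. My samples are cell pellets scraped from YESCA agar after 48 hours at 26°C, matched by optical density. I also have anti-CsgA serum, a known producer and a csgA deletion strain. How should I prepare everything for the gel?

Treat each pellet once with 90% formic acid in a fume hood, because SDS alone will not release CsgA from fibers. Dry in acid-compatible equipment, resuspend in SDS sample buffer, and blot beside your identically treated controls, looking for monomer at about 15–17 kDa.

Curli embedded in intestinal tissue can stay in the well after one treatment, which calls for three rounds of acid, freezing and lyophilization. Your isolates came from the gut, but you harvested these cells from agar, with no tissue present. The ordinary single treatment is appropriate.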